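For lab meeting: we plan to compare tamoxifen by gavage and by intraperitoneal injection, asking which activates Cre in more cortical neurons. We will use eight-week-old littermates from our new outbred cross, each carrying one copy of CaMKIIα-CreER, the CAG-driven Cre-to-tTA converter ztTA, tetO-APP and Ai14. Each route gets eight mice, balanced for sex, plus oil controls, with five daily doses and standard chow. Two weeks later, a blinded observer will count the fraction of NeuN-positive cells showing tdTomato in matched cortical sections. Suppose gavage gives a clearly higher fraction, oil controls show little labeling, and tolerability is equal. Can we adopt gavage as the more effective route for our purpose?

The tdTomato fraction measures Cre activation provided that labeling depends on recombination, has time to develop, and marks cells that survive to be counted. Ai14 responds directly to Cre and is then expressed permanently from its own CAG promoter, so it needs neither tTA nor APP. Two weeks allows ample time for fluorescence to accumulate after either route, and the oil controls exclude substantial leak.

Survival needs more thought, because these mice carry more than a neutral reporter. On standard chow, recombination of ztTA is meant to switch on tTA and then APP, although nothing measured here shows whether it does in this new cross. Does the ranking depend on that? If the converter yields nothing, the extra alleles are passengers and Ai14 still records Cre activity. If it works well, expression would have to kill a large share of labeled cortical neurons within two to three weeks to reverse a clear difference. That is implausible for proteins whose harmful effects in adults tend to develop over months. The comparison holds either way.

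Outbred animals may differ in tamoxifen metabolism, but among sex-balanced littermates with matched copy numbers, this adds scatter without favoring a route. NeuN includes interneurons that the driver largely misses, lowering the ceiling equally in both groups. Matched sections and blinded counting cover sampling and scoring, and equal tolerability leaves no welfare tradeoff.

Gavage can be adopted as the more effective route for activating Cre in cortical neurons on this schedule. The counts do not establish APP expression, which is a separate question.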